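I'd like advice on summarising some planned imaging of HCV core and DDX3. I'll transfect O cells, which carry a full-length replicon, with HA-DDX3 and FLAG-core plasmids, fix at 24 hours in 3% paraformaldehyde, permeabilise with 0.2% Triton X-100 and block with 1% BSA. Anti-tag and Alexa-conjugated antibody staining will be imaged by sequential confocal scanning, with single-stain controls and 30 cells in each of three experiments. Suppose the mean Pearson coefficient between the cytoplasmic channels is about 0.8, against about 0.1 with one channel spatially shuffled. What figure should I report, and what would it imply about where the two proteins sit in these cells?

I first want to know what the shuffled comparison removes. Shuffling destroys specific overlap, but it also destroys the structure that any two cytoplasmic proteins share, such as exclusion from the nucleus and fading at the cell edge. That contribution does not cancel, so I would not subtract 0.1 from 0.8. Could shared shape explain the whole result? It could contribute heavily if empty background and nuclei were included. Within a cytoplasmic mask in a confocal section, it is much less likely to give 0.8, because core is concentrated on lipid droplets and associated membranes, and DDX3 would have to follow that uneven pattern. Sequential scanning and single-stain controls make bleed-through an unlikely explanation.

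Then I wonder whether tags and overexpression could create an overlap that the native proteins lack. They would have to redirect one protein to the other's sites. HA and FLAG are small, and core is well established to bind DDX3 and recruit the endogenous protein around lipid droplets, so wholly artificial overlap seems unlikely. Extra core could increase the fraction recruited, however, so the exact coefficient belongs to these transfected cells. The replicon's untagged core and the endogenous DDX3 are invisible to your anti-tag antibodies.

I would report the mean Pearson coefficient of about 0.8, calculated per cell within a cytoplasmic mask, with the spread of the three experiment means and the shuffled value of about 0.1 alongside. It indicates that HA-DDX3 and FLAG-core strongly colocalise in the cytoplasm of O cells, at a resolution of roughly 250 nm laterally. It does not mean that 80% of either protein overlaps, nor does it by itself demonstrate binding. The shared sites are probably around lipid droplets and nearby endoplasmic reticulum, but naming them would require a marker.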